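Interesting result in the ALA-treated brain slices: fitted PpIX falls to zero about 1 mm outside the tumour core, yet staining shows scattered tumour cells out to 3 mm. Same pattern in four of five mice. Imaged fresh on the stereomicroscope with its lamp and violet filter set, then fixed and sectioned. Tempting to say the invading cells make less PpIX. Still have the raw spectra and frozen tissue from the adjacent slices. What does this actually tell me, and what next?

So far it tells you that PpIX falls below your detection limit about 1 mm out. It doesn't yet show that invading cells make less. Each pixel averages a few tumour cells with a great deal of normal brain, so cells as bright as those in the core could easily vanish into the autofluorescence, especially under lamp excitation. A fit constrained to be non-negative can then report exactly zero. Four of five mice shows that the pattern is reproducible, but a detection limit would be too.

I would work in this order:

1. Reanalyse the raw spectra. Average them in 0.5 mm bands outward from the core, subtract a scaled contralateral spectrum and look for the 635 nm peak. Refit allowing negative values, since a consistently negative result points to a poor background model. Check whether normal brain spectra rise towards 720 nm, which can happen if lamp light leaks through your filters. A background that can only fall may then hide weak PpIX, so fit 600 to 720 nm with a straight baseline whose slope can take either sign.
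2. Find your limit by adding scaled core spectra to normal brain spectra and seeing what the fit recovers beyond its own uncertainty.
3. Compare that with cell density, allowing for shrinkage on fixation. If the margin has 2% of the core's tumour cell density, expect about 2% of its signal. If that is below your limit, dilution is enough to explain the result. If it is well above, lower PpIX per cell becomes plausible.
4. Look at individual cells in the frozen tissue. Cut unfixed 10 to 20 µm sections in dim light and image them dry on a confocal with 405 nm excitation, ideally with spectral detection. Capture PpIX first, because it bleaches quickly and processing washes it out. Then stain the same section for a tumour marker and compare core and invading cells at identical settings.

If the sections are too faint, use fresh slices from the next mice, or flow cytometry of dissociated core and margin with labelled tumour cells.

Even if the invading cells do prove dimmer, they may simply receive less ALA behind an intact blood-brain barrier. Incubating live slices in about 1 mM ALA for a few hours would help separate delivery from their capacity to accumulate PpIX.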